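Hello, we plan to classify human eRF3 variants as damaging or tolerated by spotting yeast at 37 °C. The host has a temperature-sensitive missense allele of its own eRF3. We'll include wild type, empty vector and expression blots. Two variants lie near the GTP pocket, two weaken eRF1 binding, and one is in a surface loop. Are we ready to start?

Your design counts a faulty protein as a missing one, yet faulty proteins can keep occupying their usual sites. Some mutant gene regulators, for example, stay locked in repression and do more harm than a deletion.

If heated yeast eRF3 still holds eRF1, your two weak binders could be shut out and wrongly labelled damaging. None of your controls would reveal that. With proteins that form multimers, resident copies can also make a harmful variant look tolerated.

Published experience is mixed, so add a check before classifying anything. Shuffle all five constructs into an eRF3 deletion strain, confirm by blot that the yeast protein is gone, and spot both hosts at 30 and 37 °C. If only the weak binders improve at 37 °C, competition is likely. Base every call, including "tolerated", on the deletion strain.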